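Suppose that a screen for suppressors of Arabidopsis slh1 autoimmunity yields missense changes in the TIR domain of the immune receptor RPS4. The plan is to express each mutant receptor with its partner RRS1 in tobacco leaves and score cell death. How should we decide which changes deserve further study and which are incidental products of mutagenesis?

The screen selects for reduced autoimmunity in Arabidopsis, whereas the leaf assay measures death in tobacco, and the two can diverge. A38V and L101F come from suppressed plants, yet both support death in full-length RPS4 with RRS1. Both abolish death triggered by the isolated TIR domain. It follows that death with the intact pair cannot clear a candidate. So also build each change into GFP-tagged residues 1–250 and infiltrate this alone, beside the wild-type fragment. Immunoblot both formats at two days and score at three. Pursue every variant that accumulates normally but fails in either format.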